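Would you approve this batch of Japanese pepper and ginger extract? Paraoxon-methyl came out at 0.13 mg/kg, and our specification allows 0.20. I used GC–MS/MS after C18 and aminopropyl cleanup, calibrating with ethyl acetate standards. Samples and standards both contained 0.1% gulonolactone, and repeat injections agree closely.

Hold it, because the true level could be near 0.26 mg/kg. Against solvent standards, paraoxon-methyl and fenchlorphos oxon in herbal extracts can read low by about half, despite the enhancement expected of oxons. Gulonolactone helps some analytes but, combined with matrix, may suppress these two. Evidence is thin, so spike your cleaned extract and divide the added response by an equivalent solvent standard's, in triplicate, with and without protectant. Requantify using standard addition or matrix-matched calibration, and decide only after independent pre-extraction spikes at the limit recover 70–120% with RSD at most 20%.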